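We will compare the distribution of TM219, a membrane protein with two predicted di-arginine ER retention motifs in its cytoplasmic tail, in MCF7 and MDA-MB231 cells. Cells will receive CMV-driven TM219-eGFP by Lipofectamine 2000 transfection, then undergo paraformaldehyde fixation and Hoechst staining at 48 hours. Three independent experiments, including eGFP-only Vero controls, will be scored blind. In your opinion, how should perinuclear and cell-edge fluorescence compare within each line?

The di-arginine motifs matter here because, unlike a di-lysine signal, they need not sit at the extreme C terminus. Adding eGFP is therefore unlikely to disable them. CMV-driven expression could saturate retrieval and let some protein reach the surface in the brightest cells, but reversing the pattern would require most of it to escape across the population. Any misfolded fusion would also tend to stay in the ER, so neither effect is likely to overturn the prediction.

In both MCF7 and MDA-MB231, I expect strong, reticular perinuclear fluorescence that fades towards the cell edge, with little continuous rim and a dark nuclear interior. Free eGFP should fill both cytoplasm and nucleus.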